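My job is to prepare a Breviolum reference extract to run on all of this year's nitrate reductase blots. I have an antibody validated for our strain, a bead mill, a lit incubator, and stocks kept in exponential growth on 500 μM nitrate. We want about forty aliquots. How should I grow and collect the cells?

Antibody recognition is what people generally fret about with dinoflagellates, but ours is validated for this strain.

What I'm really choosing is a physiological state in which a protein will be abundant. It's tempting to pick cells that use it all the time, yet a settled workload may be handled by very few enzyme molecules. If I simply scale up our stocks, I risk freezing forty nearly blank standards, each of which would make a sound blot look broken.

Whether or not that is the reason, Breviolum can grow on ample nitrate with hardly any detectable nitrate reductase. The protein builds up when starved cells meet nitrate again.

So I'll give three cultures four days in nitrogen-free medium, take a baseline, and add 500 μM nitrate under roughly 150 μmol photons per square metre per second. Ammonium weakens the response and must stay out. I'll harvest at three and six hours, extract at once, and aliquot whichever harvest gives the stronger 110 kDa band relative to cytochrome f.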